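Deleting a short stretch of DNA can bring a PCR measurement site closer to the peak of new strands made at a replication origin. The signal rises, and the origin seems stronger, although the assay is merely reading higher up the slope. Any comparison is vulnerable when the portion observed differs between its two sides.

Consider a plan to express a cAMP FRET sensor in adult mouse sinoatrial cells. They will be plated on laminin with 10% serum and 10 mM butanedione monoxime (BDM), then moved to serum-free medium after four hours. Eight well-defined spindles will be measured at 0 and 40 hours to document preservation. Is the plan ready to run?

Selecting by shape lets the observed portion slide toward the top of a distribution, where it stops representing the rest. The eight spindles correspond to the PCR site, and the best-preserved cells to the peak. Their lengths could certify a culture that has largely deteriorated.

Both supplement and scoring need revision. By 40 hours, cells in BDM can shorten and round up as unsupplemented cells do, with a few still looking fresh. Use 20 µM (S)-nitro-blebbistatin in both media to preserve length and spindle fraction, and wash it out before recording. Blebbistatin at about 6.5 µM preserves length, but loses some spindles and fluoresces. Because these differences are unexplained and not seen consistently elsewhere, verify them in three split isolations, counting every cell in random fields at both times.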